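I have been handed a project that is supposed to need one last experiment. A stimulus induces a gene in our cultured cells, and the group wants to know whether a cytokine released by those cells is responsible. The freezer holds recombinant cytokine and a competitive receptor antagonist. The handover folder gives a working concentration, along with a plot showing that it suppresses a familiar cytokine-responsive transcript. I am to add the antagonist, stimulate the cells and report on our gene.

What catches my eye is that the working concentration was validated on a different transcript. I have no idea how little cytokine our gene needs. If it plateaus at one fiftieth of the exposure, I could remove 98% of the activity and see no decline, even with the cytokine wholly responsible.

So I first need a cytokine dilution series at our usual time point, reading both transcripts and continuing until ours is back at baseline. Placing the inhibited marker's level on its own curve will tell me roughly how much activity escapes the antagonist. I can then look up what that amount does to our gene.

The deciding step is an antagonist titration against a fully inducing cytokine dose that also covers likely endogenous exposure. I want our gene near baseline and the cells healthy. I will keep that challenge in the final experiment beside vehicle and stimulus, all with and without antagonist, and use knockdown as a second approach. If I cannot block the cytokine's effect on our gene, I cannot exclude its contribution.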